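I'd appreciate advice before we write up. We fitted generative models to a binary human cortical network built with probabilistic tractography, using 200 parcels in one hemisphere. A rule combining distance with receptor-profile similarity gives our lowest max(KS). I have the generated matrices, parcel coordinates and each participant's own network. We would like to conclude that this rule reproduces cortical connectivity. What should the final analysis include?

Start by measuring recovery separately for long edges. Divide shared edges by empirical edges in three bands: under 30 mm, 30–90 mm and over 90 mm. Give the fraction of generated edges that are false in each, plus the rank correlation of nodal degrees.

This matters because max(KS) is more sensitive to misplaced short edges, whereas misplaced long edges do more to relocate hubs. A well-scoring model can capture half or more of the short connections and almost none of the long ones.

Next, compare pairs of your participants at matched parcellation and density. Your model should reach their range on both max(KS) and degree correlation.

Then fit a distance-only rule and another using spatially smoothed random maps in place of receptors. If they score equally well, the fit gives no particular support to receptors.

Finally, within 10 mm distance windows, compare how often the rule's most probable quarter of edges exist with the window's connection density. If it performs at chance over long distances, change the rule. Reselecting among its outputs is unlikely to restore the hubs.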